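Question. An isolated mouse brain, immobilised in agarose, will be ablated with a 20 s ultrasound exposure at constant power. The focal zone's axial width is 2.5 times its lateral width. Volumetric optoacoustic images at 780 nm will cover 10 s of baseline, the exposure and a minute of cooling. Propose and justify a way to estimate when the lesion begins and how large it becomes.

Model answer. Motion, the familiar obstacle to voxel time courses, can be dismissed because the brain is isolated and immobilised. More important is that the intervention modifies the medium carrying the measurement. Amplitude then ceases to rank regions by dose, since they no longer receive their original share of the probe. Heat raises the Grüneisen parameter and hence the signal, but coagulation probably lowers central fluence through scattering. Selecting the strongest or fastest-rising signal may therefore miss the core.

The lesion should be sought as a break in the heating curve. Compute (S − B)/B, with S the signal and B its baseline median, and discard voxels that decline from the start. Average in 0.25 mm shells of r = √(x² + y² + (z/2.5)²), with z along the beam. The innermost downturn gives the probable onset. Excluding cooling frames, fit A(1 − exp(−t/τ)), and classify shells with a real but interrupted rise and R² < 0.95 as lesioned. Report V = (4/3)π(2.5)r³ at both edges of the outermost one. Because laboratories disagree about the downturn, verify that unsonicated tissue stays flat and validate the classification histologically.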